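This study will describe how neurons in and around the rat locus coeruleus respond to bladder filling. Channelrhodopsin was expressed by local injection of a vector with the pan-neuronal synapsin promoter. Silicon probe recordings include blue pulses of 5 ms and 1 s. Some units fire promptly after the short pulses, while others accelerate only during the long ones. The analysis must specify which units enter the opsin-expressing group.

We will require reliable, short-latency, low-jitter spikes after 5 ms pulses, with waveforms matching spontaneous spikes. Excitation during long pulses alone can suffice when opsin is restricted to noradrenergic cells, which appear to inhibit their neighbours, although reports are mixed and that exception needs local validation. Our synapsin promoter also drives expression in nearby glutamatergic neurons, so a delayed increase could readily be synaptic. Conventional timing criteria therefore apply. Units responding only to 1 s pulses will be reported as light-modulated and excluded from the opsin-expressing group.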